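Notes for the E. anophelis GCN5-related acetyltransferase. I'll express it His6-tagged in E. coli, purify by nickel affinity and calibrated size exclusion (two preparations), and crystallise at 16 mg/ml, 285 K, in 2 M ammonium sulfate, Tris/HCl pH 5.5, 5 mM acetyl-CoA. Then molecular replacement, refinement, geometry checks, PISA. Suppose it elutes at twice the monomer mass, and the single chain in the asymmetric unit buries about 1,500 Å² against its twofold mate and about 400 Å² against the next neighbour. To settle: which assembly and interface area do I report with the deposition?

Consider what your protein experiences on the way to the detector. It folds in E. coli, where it has hours to find a partner, is crowded onto nickel resin, and is then diluted during its passage down the sizing column. A weak, accidental pair would tend to separate there, giving a late or trailing peak. Yours holds at twice the monomer mass. An elongated monomer could run early, but mimicking a doubled mass would take a markedly extended shape, which is unlikely for a compact GNAT fold and easily checked against your model.

Next it sits for days at 16 mg/ml in 2 M ammonium sulfate, at a pH where Tris barely buffers, with acetyl-CoA available to bind. Could that force a new partnership? High salt certainly encourages contacts, and the 400 Å² patch is typical of such packing. But it already behaved as a dimer before meeting the precipitant. For the crystal to mislead you, that dimer would have to separate and form a different interface of 1,500 Å², with no credible trace of the original. That is improbable, provided the large contact is made by native residues rather than the tag.

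Report a homodimer generated by the crystallographic twofold, supported by size exclusion and PISA. Deposit the single chain with the symmetry operator that builds the dimer. Give the interface as about 1,500 Å² per subunit, equivalent to about 3,000 Å² total buried surface, and treat the 400 Å² contact as lattice packing.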